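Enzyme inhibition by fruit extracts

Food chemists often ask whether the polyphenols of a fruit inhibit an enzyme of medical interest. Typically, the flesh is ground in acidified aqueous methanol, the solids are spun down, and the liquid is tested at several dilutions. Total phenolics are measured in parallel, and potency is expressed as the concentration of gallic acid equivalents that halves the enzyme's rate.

Such curves arise from everything the solvent dissolves, although the axis counts only phenolics. In apple, the liquid retains substantial thaumatin-like protein, which, as an isolated fraction, inhibits monoamine oxidase A in vitro. Other fruits need individual checking.

Before assigning activity to polyphenols, therefore, inspect the extract by reducing SDS-PAGE with Coomassie stain. The apple protein migrates near 33 kDa. Remove it by non-denaturing gel filtration, collecting the late-eluting polyphenols beyond one column volume. Confirm that they lack the band, requantify them, and assay both fractions beside the original extract and matched blanks.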